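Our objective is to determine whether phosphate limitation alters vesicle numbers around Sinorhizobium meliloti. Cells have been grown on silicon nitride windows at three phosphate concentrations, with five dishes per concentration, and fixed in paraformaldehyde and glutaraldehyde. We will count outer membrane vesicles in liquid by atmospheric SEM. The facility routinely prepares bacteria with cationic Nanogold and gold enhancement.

We will extend the routine preparation with modified NCMIR staining, which deposits metal in the membranes themselves. With gold alone, cells look clear while vesicles remain poorly visible, so all three conditions could appear equally low.

After 6 µM Nanogold (20 minutes) and enhancement (10 minutes), dishes will be rinsed in 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Working in a hood, with water washes between stains, we will apply 2% osmium tetroxide plus 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Imaging will use 30 kV and 10 mg/mL glucose.

Because detection efficiency is unknown, purified vesicles will first be viewed with and without the added stains. Stained medium will serve as the precipitate control. Counts per cell and per 100 µm² will describe only vesicles retained within about 2–3 µm of the window.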